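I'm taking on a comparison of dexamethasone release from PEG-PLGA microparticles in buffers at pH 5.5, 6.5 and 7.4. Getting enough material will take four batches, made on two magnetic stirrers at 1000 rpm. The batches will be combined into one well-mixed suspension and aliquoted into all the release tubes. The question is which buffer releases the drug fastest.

Different stirrers can produce mean diameters roughly a third apart at one setting, though how commonly is unknown. That would worry me if each buffer received particles from a different stirrer. Here every tube draws from the same blend, so all groups start with the same size distribution, and any stirrer difference is shared equally among them. Comparing the two machines would add nothing to this question. I'll keep the stock suspended while pipetting, set up replicate tubes and read differences in release as effects of the buffer.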